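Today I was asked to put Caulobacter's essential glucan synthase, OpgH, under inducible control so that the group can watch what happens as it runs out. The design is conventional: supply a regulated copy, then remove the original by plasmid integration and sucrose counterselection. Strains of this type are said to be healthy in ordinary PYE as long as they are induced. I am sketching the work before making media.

A rushed attempt in PYE could yield no deletions, and I might wrongly blame my plasmid or pick hundreds more colonies. An established strain's health does not tell me whether cells can survive being engineered in that medium. I will therefore use M2G plus inducer from transformation recovery to the last patch plate, and again for later derivatives. PYE's low osmolarity is the suspected cause, although that remains unproven. If about 24 candidates all retain the native gene, I will examine the medium and complementation before doing further PCR.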